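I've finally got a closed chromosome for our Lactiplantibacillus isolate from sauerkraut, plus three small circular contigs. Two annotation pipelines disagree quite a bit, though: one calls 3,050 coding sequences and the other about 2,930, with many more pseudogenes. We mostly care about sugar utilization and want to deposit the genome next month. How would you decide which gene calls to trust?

I'd use NCBI's PGAP annotation for deposition and curate the sugar genes by hand. Much of that gap probably comes from one pipeline counting gene fragments as coding sequences while the other flags pseudogenes.

First rule out assembly errors, especially with nanopore-only data. Map the reads back and inspect the disputed frameshifts. If they cluster in homopolymers, polish, ideally with Illumina reads, and reannotate.

Then compare calls by stop coordinate using bedtools, trusting those that align full length to proteins from relatives such as L. plantarum WCFS1. Check sugar loci with dbCAN and KofamScan, including the small contigs, since plasmids can carry them. Confirm important disruptions by Sanger sequencing, and test phenotypes with API 50 CH strips, because transporter substrate labels are unreliable. Register your BioProject and BioSample now.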